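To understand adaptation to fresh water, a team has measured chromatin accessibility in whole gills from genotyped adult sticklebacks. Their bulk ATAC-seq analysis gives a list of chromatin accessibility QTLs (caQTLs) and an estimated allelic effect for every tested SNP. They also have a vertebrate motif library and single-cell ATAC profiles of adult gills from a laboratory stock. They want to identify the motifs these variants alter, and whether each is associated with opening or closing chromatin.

Bulk gill peaks combine the open regions of several cell types, and a motif change matters only where its factor acts. An ionocyte factor therefore accounts for caQTLs in a small share of peaks. If a fraction f of caQTLs lies in ionocyte regions, with an excess disruption rate d there and none elsewhere, the pooled excess is roughly f × d. Matching controls on GC content leaves f unchanged. Restricting the test to those regions raises it to one. The procedure follows from this.

1. Derive region sets from the single-cell profiles. They supply only locations, so unrelated fish suffice. For continuous cell states, fit a topic model, threshold the region probabilities and verify that retained regions are open in the expected cells. Drop batch topics and keep broadly open regions as separate sets.

2. Take both caQTLs and tested, non-associated SNPs from within each set. This is essential, because ionocyte regions are already rich in ionocyte motifs, and outside controls would create enrichment without any genetic effect.

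3. Compute delta = score(more accessible allele) − score(less accessible allele). Start by calling |delta| > 2 altered, then vary the cutoff, since scoring scales differ.

4. Apply Fisher's exact test to caQTL status against alteration. Correct over every motif and set, and merge redundant motifs. Avoid harsh count filters, because a real signal may rest on a few dozen caQTLs.

5. Add up each motif's deltas over the set's caQTLs. A positive sum means better matches accompany opening, and a negative sum points to closing.

6. Run the pooled test for broadly acting factors. Comparing the two also shows whether splitting helped, which has little benchmarking behind it.

Finally, check that regions with caQTLs altering a hit motif are preferentially open in cells expressing the candidate factor. The procedure cannot recover caQTLs missed in bulk, and establishing the responsible protein takes binding or perturbation data.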